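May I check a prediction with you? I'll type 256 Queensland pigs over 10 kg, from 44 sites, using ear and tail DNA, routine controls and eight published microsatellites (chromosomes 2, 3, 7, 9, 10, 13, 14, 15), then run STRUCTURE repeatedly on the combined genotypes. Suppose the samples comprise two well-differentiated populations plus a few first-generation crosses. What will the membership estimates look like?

STRUCTURE seeks groups within which loci are close to Hardy–Weinberg and linkage equilibrium. Eight microsatellites on separate autosomes suit that model, and well-differentiated populations provide the allele-frequency contrasts it needs. A first-generation cross receives one allele from each population at every locus, so its true ancestry is one half from each.

The main limitation is that eight loci supply only sixteen allele copies per pig. Alleles shared between populations can pull a cross towards one parent or make a pure animal look slightly mixed. Erasing the pattern would require weak differentiation or largely uninformative markers. With the strong differentiation supposed here, the likely cost is wide intervals and some difficulty separating first-generation crosses from backcrosses.

Relatedness is another consideration, because pigs caught together may belong to one sounder, and large families can form clusters of their own. However, sampling averages about six animals across each of 44 sites, and the weight limit excludes the youngest litters. Families might appear at higher K, but are unlikely to displace the main division. Null alleles could likewise make a cross look homozygous at a locus, but several loci would have to fail in the same direction to make it appear pure, which is unlikely with established markers and good tissue DNA.

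Under the admixture model, the results should therefore support K = 2. As rough estimates, most pigs will have membership of 0.9 or more in their own cluster, while the few crosses will sit near 0.5 in each, commonly between 0.35 and 0.65, with broader credible intervals. The bar plot should show two nearly solid blocks and a few bars split about evenly. Converged runs should agree closely, apart from arbitrary swapping of cluster labels, which need aligning before averaging.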